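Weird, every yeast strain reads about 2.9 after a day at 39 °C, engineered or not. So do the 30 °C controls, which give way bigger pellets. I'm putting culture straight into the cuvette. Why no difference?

Your spectrophotometer is almost certainly at its ceiling. At 2.9 hardly any light reaches the detector, so all dense cultures read alike, even when the pellets show a real difference.

Vortex each culture, dilute 1:20 (50 µl into 950 µl of medium) and read promptly against a medium blank. Adjust the dilution until OD600 falls between about 0.1 and 0.5, then multiply back. A further twofold dilution should halve the reading, confirming that you're in the linear range. The old numbers can't be rescued, but you can reread any cultures you kept cold.

Next time, start everything at OD600 0.1 and also read every couple of hours through exponential growth, because slower strains can catch up by 24 hours. If strains still match at 39 °C, restart at 0.1 daily for about a week and compare once densities stabilise, since a benefit can take a few days to show.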